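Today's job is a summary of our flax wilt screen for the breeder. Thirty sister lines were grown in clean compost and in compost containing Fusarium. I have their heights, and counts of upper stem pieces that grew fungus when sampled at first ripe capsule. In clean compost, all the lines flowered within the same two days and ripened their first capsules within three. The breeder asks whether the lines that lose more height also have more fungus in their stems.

I should use a straightforward correlation across line means and read it at face value. For each line I will express average height in infested compost as a fraction of average height in clean compost, so that naturally short flax is not counted as damaged. That goes on a scatter plot against the share of stem pieces with fungus, and bootstrapping the lines will give me an interval.

I would need more if the set ranged from early to late. Where lateness goes with both greater stunting and lighter colonisation, as it can in Arabidopsis with Verticillium, the two scores become associated even without shared loci. In such material I would first multiply each score's correlation with maturity time to find the association expected from timing. These sisters flower and ripen together in clean compost, so there are no early and late groups to create that pattern, and I have nothing worth adjusting for.

If the coefficient is clearly negative, I will tell the breeder that more stunted lines do tend to be more colonised in this screen. If the interval spans zero, I will say that no relationship has been shown.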